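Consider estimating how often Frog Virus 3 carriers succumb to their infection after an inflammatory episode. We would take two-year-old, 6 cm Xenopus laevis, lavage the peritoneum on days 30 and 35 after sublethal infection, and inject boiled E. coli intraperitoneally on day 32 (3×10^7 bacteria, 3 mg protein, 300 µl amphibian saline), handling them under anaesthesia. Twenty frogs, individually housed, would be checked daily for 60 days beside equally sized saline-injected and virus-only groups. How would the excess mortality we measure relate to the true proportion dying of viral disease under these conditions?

Excess mortality will match viral mortality if the comparison carriers rarely die of infection and the treatment kills few frogs by other routes. Adult Xenopus that have survived a month after sublethal infection should have low subsequent mortality. Anaesthesia and lavage are normally well tolerated, and their small contribution is subtracted by an identically handled saline group.

The bacterial injection is not subtracted, so its size matters. At roughly 0.15 pg of protein per cell, 3×10^7 E. coli contain about 5 µg, whereas 3 mg implies roughly 2×10^10 cells. The stated figures therefore need reconciling. In a frog of roughly 25 g, they correspond to endotoxin doses of about 0.01 and 8 mg/kg respectively. The higher would be serious for a mouse, but amphibians are far less sensitive to endotoxin, and boiled bacteria cannot multiply. The 300 µl volume is only about 1% of body mass. Direct toxicity would have to kill two or three of twenty frogs to add 10 to 15 percentage points, which is unlikely. Uninfected frogs given the same bacteria and handling would confirm this.

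Lavage could act in the opposite direction by removing macrophages that harbour virus. However, recovery is incomplete, inflammation recruits replacements within days, and tissue reservoirs such as kidney remain, so the infection is unlikely to be exhausted. Individual housing prevents deaths from transmission between frogs, and 60 days comfortably covers a disease that kills over days to weeks.

The measured excess should therefore approximate the true proportion dying of viral disease after this inflammatory episode, with little systematic bias. Any viral deaths among controls would make it slightly lower than the total viral proportion. Sampling uncertainty, roughly 20 percentage points either way at intermediate mortality, should outweigh these biases. Viral load and compatible kidney or liver lesions in dead frogs would support the attribution.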